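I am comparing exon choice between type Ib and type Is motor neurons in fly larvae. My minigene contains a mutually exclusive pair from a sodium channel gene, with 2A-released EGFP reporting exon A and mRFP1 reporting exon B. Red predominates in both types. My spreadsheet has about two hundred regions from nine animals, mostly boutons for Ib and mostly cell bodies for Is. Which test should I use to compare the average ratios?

Split the spreadsheet by compartment before running any test. Soluble reporters can favor the dominant exon more in terminals than in somata, so your bouton-heavy Ib sample could look richer in B even if both types splice identically. No established factor converts one compartment into the other. Here is how I would proceed.

First, add a line with the fluorophores interchanged. Keep EGFP and mRFP1, since the upstream coding region has to be free of stops when read out of frame, a requirement that TagRFP-T fails.

Second, collect both compartments for both neuron types in both lines, with identical settings and regions that miss mRFP1 aggregates. Reduce the regions to one value per larva, type and compartment.

Third, call red/green in the B-red line R1 and green/red in the B-green line R2. Within each type and compartment, sqrt(R1 × R2) gives molar B:A, and sqrt(R1/R2) gives red's detection efficiency relative to green. Check that the latter agrees between types. Agreement within roughly a fifth is a reasonable aim in terminals. Now compare Ib with Is in boutons, and again in somata.

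Fourth, work out D = log2[(B/A in boutons)/(B/A in somata)] for each line, with animals as replicates. The sign survives the interchange if the shift belongs to the exon and inverts if it belongs to the color. Use (D1 + D2)/2 for the color-independent part and (D1 − D2)/2 for the color part. I predict a positive shift, but test two-sided, because the evidence is limited to one gene and not every reporter shifts.

Finally, label fewer cells and recalculate with different backgrounds. Stray light from adjacent somata or faulty subtraction in the weak channel can distort both lines together.

Your conclusions will concern accumulated reporter. Native proportions or channel locations need endogenous RNA measurements or isoform-specific tags.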